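A selectable marker that has stopped working in a transformant can sometimes be used again, even though its DNA is still detectable. In the oomycete *Phytophthora sojae*, knock-outs selected with the G418-resistance gene nptII often lose resistance during drug-free subculture while remaining PCR-positive for nptII. A recipient with no resistance and no detectable nptII transcript gives no resistant colonies without plasmid, and genuine transformants with fresh nptII. A recipient with weak growth on G418 and detectable transcript gives numerous false positives. A positive genomic PCR therefore does not force you to change markers for a second transformation, such as complementation.

1. Subculture several verified mutants without G418, since some lines keep partial resistance. This route is meant for mutants in which nptII served only for selection. If nptII itself replaced the target gene, plan on a different marker.
2. Test growth on G418 beside wild type and a resistant line. A concentration of 50 μg/ml works for both this test and the later selection. Reject any mutant that grows even weakly.
3. Test for nptII transcript by RT-PCR, with actin and a resistant line as controls. Choose a fully sensitive line with no detectable transcript. Silencing is the likely reason such a line is sensitive, although it may instead have lost its functional copies and kept a fragment. The choice is the same either way.
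4. Transform with your construct and fresh nptII plasmid, and select on G418. PEG-mediated protoplast transformation works. When restoring a gene removed with CRISPR, give it synonymous changes at the original guide sites, in case Cas9 and the guide persist.
5. In that same experiment, treat part of the protoplast batch without plasmid and plate it on G418 too. Colonies that appear only with plasmid support reusing the marker in your line.
6. Purify and genotype the colonies, since resistance does not guarantee the intended edit, then confirm that the restored gene is expressed. At the Avr1b-1 locus, correct insertions are often silent or weakly expressed, in wild-type recipients as well as reused ones.

Reuse works for CRISPR gene replacement in an Avr1b-1 knock-out of strain P7063, but how reliably it extends to other mutant lines, loci, vectors, strains or species isn't established. A second marker that works in your strain remains a reasonable choice, and is the first thing to try if no line gives a clean background. Hygromycin B appears unsuitable, because *P. sojae* can grow on it. By default, when a *P. sojae* mutant has lost both resistance and detectable transcript, go ahead with fresh nptII and G418, even if it is still PCR-positive.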